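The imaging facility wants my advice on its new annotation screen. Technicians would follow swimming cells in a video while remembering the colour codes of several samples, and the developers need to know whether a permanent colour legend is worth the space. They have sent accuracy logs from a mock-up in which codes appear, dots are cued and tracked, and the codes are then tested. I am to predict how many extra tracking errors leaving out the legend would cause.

I recommend collecting new data, with both tasks starting and ending together, before predicting anything. These logs place tracking within the memory delay, which can shift the penalty onto memory and make omitting the legend seem harmless to tracking. I'll present codes and target cues simultaneously, show both probes simultaneously, and only afterwards pick one at random for an answer. The drop from tracking alone, on matching displays, will inform my forecast. Since the basis is small laboratory samples, I'll verify it with individual technicians on the real screen.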